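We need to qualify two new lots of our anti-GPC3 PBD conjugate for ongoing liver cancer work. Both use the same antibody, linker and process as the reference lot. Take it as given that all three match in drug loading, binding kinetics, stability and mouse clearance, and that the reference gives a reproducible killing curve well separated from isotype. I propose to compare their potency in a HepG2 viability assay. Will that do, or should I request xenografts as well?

The viability assay will do. It becomes a poor guide when you are choosing among antibodies of different affinity. There, a moderate GPC3 binder with a PBD payload can appear no better than isotype on cells and then give the most durable tumor control at reduced doses, so a long animal comparison is needed before rejecting it.

You are comparing lots of a single conjugate, with the same binding, stability and clearance. There is no affinity difference to turn the order around in mice, and your question is simply whether each lot kills as the reference does.

Run full dilution series of all three lots on the same plates, with untreated wells and an isotype conjugate to show background killing. Repeat on separate days. Fit the curves, confirm that slopes and plateaus are comparable, and calculate relative potency as the reference EC50 divided by the new lot's EC50. Set your acceptance limits beforehand, qualify each lot that falls within them, and skip the xenografts.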